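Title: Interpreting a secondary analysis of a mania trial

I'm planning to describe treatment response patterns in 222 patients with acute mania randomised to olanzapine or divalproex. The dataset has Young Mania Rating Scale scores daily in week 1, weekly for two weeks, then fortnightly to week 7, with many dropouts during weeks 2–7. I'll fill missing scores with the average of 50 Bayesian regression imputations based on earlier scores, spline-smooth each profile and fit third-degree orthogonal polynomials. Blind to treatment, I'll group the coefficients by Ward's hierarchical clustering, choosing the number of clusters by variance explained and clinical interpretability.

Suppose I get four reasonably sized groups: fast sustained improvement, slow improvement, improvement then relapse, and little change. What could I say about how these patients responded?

The clustering compares completers, whose curves are recorded, with dropouts, whose later curves are predicted from patients who stayed. Averaging 50 imputations reduces random error but does not cancel any difference between leavers and stayers. Someone who improved and then left because of an unrecorded relapse could be labelled a sustained responder. That affects membership and proportions, but is unlikely to invent a pattern: regression pulls towards typical continuations, tending to hide relapse. Fast versus slow improvement also rests largely on daily scores collected before most dropout.

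Curve fitting could matter because a cubic can turn upwards where visits are sparse, and Ward's method partitions even a continuum. However, fitting errors would typically be a few points, whereas relapse or non-response differs from sustained recovery by roughly 10–20 points. Manufacturing a sizeable group would require large errors in the same direction across dozens of patients, which is unlikely. Plotting recorded scores by cluster, with numbers remaining at each visit, should show the same shapes, including the rebound.

The four groups can therefore reasonably be reported as a descriptive summary of real symptom courses: some patients improved quickly and stayed well, some improved gradually, some lost their early gains, and some changed little. Early improvement thus did not always last. Group sizes are approximate, particularly for relapse, and should accompany each group's dropout rate. Treatment allocation can then be compared across groups as an exploratory analysis, although the clusters do not establish four distinct biological types.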